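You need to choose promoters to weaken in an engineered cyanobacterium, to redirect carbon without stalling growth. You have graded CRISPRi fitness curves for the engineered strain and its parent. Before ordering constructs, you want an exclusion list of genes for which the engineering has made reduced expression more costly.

These curves arise as guides that slow growth dwindle in the pool. For very sensitive genes, all but the mildest guides reach maximum depletion in both strains, so an exclusion list based on area between curves can omit your riskiest targets.

Refit with unconstrained intercepts. Alongside area, calculate engineered minus parental fitness at zero predicted strength for each gene. Exclude a gene if either score's 95% interval, including replicate variation, lies wholly below zero. If even the mildest guides are fully depleted in both strains, the difference is unresolved, but leave that promoter alone too.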